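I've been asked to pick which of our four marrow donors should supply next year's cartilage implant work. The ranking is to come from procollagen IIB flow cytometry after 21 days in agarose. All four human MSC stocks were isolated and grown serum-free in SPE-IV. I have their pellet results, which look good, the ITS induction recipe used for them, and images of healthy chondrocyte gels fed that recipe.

My ranking means little unless the cells survive. That recipe can let serum-free-expanded MSCs die in agarose by day 10 even while pellets and chondrocytes thrive, so I could end up ranking a few survivors. I'll put 5% SPE-IV into every feed through day 21, which should preserve viability and still allow conversion. Only one laboratory's staining backs that dose, so I'll also grow unsupplemented gels for each donor and compare live/dead staining, without digestion, around day 10. Once survival is confirmed, I'll rank the supplemented gels by IIB among live cells.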